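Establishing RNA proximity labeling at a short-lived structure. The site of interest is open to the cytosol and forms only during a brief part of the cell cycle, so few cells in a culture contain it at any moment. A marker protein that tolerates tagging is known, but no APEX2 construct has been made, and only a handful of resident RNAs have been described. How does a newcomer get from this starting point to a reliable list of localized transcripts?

I would use APEX-seq in synchronized cells, comparing the tagged marker with an identically labeled cytosolic APEX2 control at the same stage. The brief reaction suits a transient structure, and the matched control matters because an open site also labels surrounding cytosol.

Start by fusing APEX2 and a small epitope tag to the marker's tolerant end. Consider the L242F variant, which recovers somewhat more RNA but is slightly more biased toward the cytoplasm. A knock-in is best, while weak inducible expression is quicker. Make an APEX2-NES line with the same variant and similar expression, and confirm by imaging that both the marker fusion and its biotinylation concentrate at the structure.

Next, time the structure's appearance after release from a double thymidine block, or from RO-3306 for mitotic events (typically 9 µM for 18 hours). Shake-off can enrich further, but avoid nocodazole if the structure needs microtubules. Score a parallel coverslip in every experiment, because marker in cells lacking the structure adds background.

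Give 5 mM biotin-aniline for the 30 minutes before the peak, then 1 mM hydrogen peroxide for one minute, or 10 seconds with L242F. The customary 0.5 mM probe sacrifices scarce RNA, while biotin-phenol at 5 mM captures more off-target transcripts. Quench with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Extract RNA immediately and capture on streptavidin magnetic beads, starting with 25 to 50 µg. Pilot by RT-qPCR, testing the known residents against several abundant cytosolic mRNAs and a nuclear RNA, and including a no-peroxide control. The best dose may differ in your cells, so compare 0.5 and 5 mM, keeping the higher if yield rises and enrichment holds.

Once residents enrich reproducibly, sequence at least three biological replicates of both lines with their inputs, using a low-input library method with UMIs that doesn't depend on poly(A) tails. Call enrichment over the cytosolic pulldown with DESeq2 at 5% FDR, expecting modest fold changes. Adding the marker line at a stage without the structure helps identify RNAs that simply follow the protein.

Finally, test 10 to 20 candidates across the ranking by smFISH in unsynchronized cells, which shows how far down the list to trust. If synchronization or enrichment stays poor, switch to purification if the structure survives isolation, or multiplexed FISH, which lets you pick out the rare cells.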